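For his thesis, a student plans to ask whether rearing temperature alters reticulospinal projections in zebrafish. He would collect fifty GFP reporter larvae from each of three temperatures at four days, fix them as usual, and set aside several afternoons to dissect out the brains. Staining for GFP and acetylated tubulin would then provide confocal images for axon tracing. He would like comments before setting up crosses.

The staining suits the question, but those afternoons may be unnecessary. A short collagenase treatment after trichloroacetic acid fixation can leave larvae so fragile that swirling releases whole brains, often with spinal cord attached. At four days, both of his antibodies reveal detailed axons in such brains. How many he will recover is uncertain, so I recommend this rehearsal with ten or so spares.

1. Anesthetize and fix for several hours at room temperature in 2% trichloroacetic acid in PBST (PBS, 1% Triton X-100).
2. Wash repeatedly, then rock for 10–20 minutes with 1 mg/mL collagenase in PBS.
3. Wash in PBST as soon as bodies start splitting, swirl gently and count the intact brains.
4. Block for an hour in PBST with 5% normal goat serum and 2% bovine serum albumin.
5. Apply primaries at 1:1,000, wash, and apply secondaries at 1:500, each overnight at 4°C.

He should stain a few routinely fixed, hand-dissected siblings in parallel. Broken brains call for less digestion, and trapped ones for more. If he can trace the axons only in dissected specimens, the original plan stands. If the released brains are numerous enough and traceable, he should process all three temperature groups in bulk.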